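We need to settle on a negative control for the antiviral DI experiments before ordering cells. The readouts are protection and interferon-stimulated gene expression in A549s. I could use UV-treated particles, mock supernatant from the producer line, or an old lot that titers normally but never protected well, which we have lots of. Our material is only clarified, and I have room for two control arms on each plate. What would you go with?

I'd use UV-treated particles from the same lot as your active material, plus mock supernatant. The UV arm matches particle load and most of what infected cells release, so it tests whether the effect needs intact RNA. Mock covers medium and producer cell background, which matters in clarified material. Harvest and clarify it identically, and add the same volume.

Skip the old lot. You don't know why it protects poorly, and it may still induce interferon, so neither result would be easy to interpret. If it was grown helper-free in complementing cells, many of its particles may lack the DI segment yet titer normally, making it just a weak DI dose. Junction RT-qPCR against segment 5 would check that, if this is influenza.

Validate the UV dose first, because short DI RNAs are small targets and survive exposures that abolish ordinary infectivity. Irradiate a thin layer at 254 nm, on ice with the lid off, over a time course of roughly 1 to 20 minutes. Choose the shortest exposure that prevents DI RNA amplification in co-infected cells, check that hemagglutination is retained if this is influenza, and freeze one batch in aliquots.

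If the UV arm still protects or induces interferon-stimulated genes while mock doesn't, suspect carried-over interferon or residual RNA sensing, since mock comes from uninfected cells. Pelleting the particles through sucrose and testing both fractions will help separate these. Should you lack room for untreated wells too, compare mock with plain medium once in a pilot, then use it as your baseline.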